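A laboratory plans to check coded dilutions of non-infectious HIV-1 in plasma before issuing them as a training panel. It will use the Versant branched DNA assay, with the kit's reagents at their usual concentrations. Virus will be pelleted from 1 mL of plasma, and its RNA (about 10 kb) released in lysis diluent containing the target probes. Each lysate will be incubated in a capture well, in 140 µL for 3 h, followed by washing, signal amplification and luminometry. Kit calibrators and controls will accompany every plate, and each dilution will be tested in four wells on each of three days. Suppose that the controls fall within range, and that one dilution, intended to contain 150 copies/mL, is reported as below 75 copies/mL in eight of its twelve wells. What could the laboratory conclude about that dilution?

A dilution at 150 copies/mL should usually read above 75, so eight low wells suggest underfilling, provided that the limit of 75 applies. That limit was established for plasma virus captured overnight, for roughly 16 to 18 hours. The panel is similar material, but it is being given only three hours.

The method relies on having time for scarce, long RNA to bind its probes, diffuse to the well surface and hybridize there. A 10 kb RNA diffuses slowly, covering very roughly half a millimetre in three hours, whereas 140 µL spans several millimetres. Convection helps, but neither the volume nor the chemistry has been changed to speed capture. A severalfold loss of signal is plausible, and with only a twofold margin above the limit, that is enough to matter.

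Calibrators incubated alongside should correct much of the proportional loss. They cannot restore the separation between a weak signal and background, which does not fall in step. Passing controls therefore offer limited reassurance, since positives well above 150 copies/mL can remain accurate while the lowest samples become noisy or disappear.

The laboratory cannot conclude that the dilution was wrongly prepared or contains fewer than 75 copies/mL. The likeliest explanation is lost sensitivity from the short capture, and averaging the four quantified wells would bias the estimate upward. The dilution should be retested with the full overnight incubation or a validated sensitive RT-PCR assay, beside an independent reference at 150 copies/mL, and remade only if it still reads low.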